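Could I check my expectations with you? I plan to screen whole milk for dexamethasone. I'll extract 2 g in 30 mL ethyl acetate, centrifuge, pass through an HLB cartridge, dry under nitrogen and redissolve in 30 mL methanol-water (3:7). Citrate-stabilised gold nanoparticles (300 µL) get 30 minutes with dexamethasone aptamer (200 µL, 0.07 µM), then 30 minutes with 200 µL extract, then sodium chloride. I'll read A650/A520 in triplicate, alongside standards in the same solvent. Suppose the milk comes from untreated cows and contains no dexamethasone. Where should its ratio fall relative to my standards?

With no dexamethasone, the aptamer stays on the gold and protects it from salt, so the particles should stay red. Could something else from milk aggregate them or disturb that protection? Calcium, other salts and proteins could, but they barely enter ethyl acetate. Fat does, but little will survive both the cartridge and redissolving in 30% methanol. You also end with 2 g of milk in 30 mL, so any remaining traces are diluted about fifteenfold, and the standards share your methanol content. That leaves little to shift the colour.

Your milk should give a low A650/A520, about the same as your zero standard, at the bottom of the curve.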